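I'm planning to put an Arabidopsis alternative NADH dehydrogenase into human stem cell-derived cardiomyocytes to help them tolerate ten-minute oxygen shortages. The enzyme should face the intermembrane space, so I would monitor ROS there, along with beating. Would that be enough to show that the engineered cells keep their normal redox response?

No, measure both compartments, since orientation may not predict where signals change. In mouse glomus cells, yeast NDI1 preserves the intermembrane response but flips the hypoxic matrix ROS fall upward, even with complex I intact. Accumulating reduced ubiquinone might make NDI1 release ROS, or NDI1 might push other enzymes to.

Target roGFP to each compartment separately in engineered and unmodified cardiomyocytes lacking other GFP. Compare 400/484 nm excitation ratios before, during and after hypoxia, finishing with 0.1 mM hydrogen peroxide as a probe check. Call your cells' response normal only if both compartments match.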